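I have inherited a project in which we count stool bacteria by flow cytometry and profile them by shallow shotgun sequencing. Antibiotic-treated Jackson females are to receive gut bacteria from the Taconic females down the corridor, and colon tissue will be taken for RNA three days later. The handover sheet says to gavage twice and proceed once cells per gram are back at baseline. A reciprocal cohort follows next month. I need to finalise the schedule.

The cytometer will count regrowing native bacteria just as readily as donor cells, so a normal count cannot confirm engraftment. I need the shotgun profiles to show donor organisms replacing native ones, with antibiotics-only mice for comparison.

Day three is also too early for gavage, which takes roughly a week. I will house each recipient with her own untreated Taconic donor, which takes roughly a day.

Before the reciprocal cohort, I will pilot that direction for four weeks. Gavage sometimes works only one way, and sharing a cage may not fix that.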